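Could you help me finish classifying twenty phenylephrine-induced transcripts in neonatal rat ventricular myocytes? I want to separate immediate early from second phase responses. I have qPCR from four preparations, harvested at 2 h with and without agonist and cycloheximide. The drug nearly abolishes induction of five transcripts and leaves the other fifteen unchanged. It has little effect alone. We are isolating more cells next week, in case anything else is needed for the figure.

Use next week's cells for earlier harvests, because those fifteen transcripts are still unresolved. In cardiomyocytes, a transcript can lose a fifth to four fifths of its induction at 1 h and look unaffected an hour later. Cycloheximide activates stress kinases and prevents feedback repressor synthesis, which probably explains the recovery. A small drug-only effect does not protect you from it.

First, locate each onset by sampling phenylephrine-treated cells at 0.5, 1, 2 and 4 h. Don't assign classes from speed, since second phase transcripts can appear within an hour and immediate early ones can rise late.

Second, collect untreated (U), agonist (S), cycloheximide (C) and combined (B) wells at onset and afterward. This is the step that matters most. Usually 1 and 2 h will serve, but include 30 minutes for anything already rising then. Begin with 20 μM cycloheximide, added 10 minutes ahead of agonist, and match its total exposure in C.

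Third, at every time with significant induction, work out 1 − (B − U)/(S − U) from linear expression values, never Ct values. Also work out 1 − (B − C)/(S − U), which assumes the drug's contribution is additive, and mark any conflicting calls.

Fourth, assign classes across the informative times:

- Immediate early transcripts remain below 20% inhibition from onset, and may be superinduced.
- Probable second phase transcripts show 20–80% inhibition early, even if they recover completely.
- Clear second phase transcripts exceed 80% inhibition, with no response to the drug alone. Your five may already qualify.

Finally, draw the four curves for each transcript and look for B trailing S before joining it.

Treat the boundaries as conventions, and read partial inhibition as suggesting only that full induction needs new protein. The supporting evidence is limited to grouped transcripts responding to endothelin-1, so your curves will show how far it applies to phenylephrine.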